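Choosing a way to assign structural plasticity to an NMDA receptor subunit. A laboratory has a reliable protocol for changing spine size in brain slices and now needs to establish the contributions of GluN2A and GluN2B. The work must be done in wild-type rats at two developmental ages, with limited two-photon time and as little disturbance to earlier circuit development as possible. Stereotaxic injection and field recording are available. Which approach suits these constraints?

Acute pharmacology fits best, because it leaves development untouched and works in wild-type rats at both ages. Compare vehicle, 2 µM conantokin-G for GluN2B (40 minutes beforehand and throughout), a GluN2A antagonist such as MPX-004 at 10 to 30 µM, and 50 µM D-APV in slices from each animal. Conantokin-G blocks the glutamate site, which matters because NMDA-induced hippocampal spine shrinkage needs agonist binding without ion flow and survives the usual allosteric inhibitor, Ro 25-6981. Ro at 1 µM is useful if MK-801 blocks your spine change. Avoid relying on NVP-AAM077, which discriminates poorly between the subunits.

First confirm block on isolated NMDA receptor field potentials at each age, saving two-photon time for validated conditions. Include a low APV dose giving similar partial block, to separate subunit identity from simply reducing current.

Receptors containing both subunits respond to either drug, and conantokin-G's selectivity isn't fully characterized. If that leaves the answer ambiguous, inject AAV carrying shRNA or CRISPR reagents two to three weeks before slicing. This suits the older age better, since early injections disturb development.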